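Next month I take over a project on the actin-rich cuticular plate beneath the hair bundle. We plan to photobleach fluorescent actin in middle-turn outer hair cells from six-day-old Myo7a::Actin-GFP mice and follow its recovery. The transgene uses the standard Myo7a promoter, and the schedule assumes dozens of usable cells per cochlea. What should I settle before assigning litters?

I need to settle the supply of labelled cells. At six days this line expresses clearly in inner hair cells, but only occasionally in middle-turn outer cells, weakly in apical ones and essentially not in basal ones.

I will image a few day-six cochleae under unchanging settings, using MYO6 staining to find every hair cell, and count positive inner and outer cells as separate fractions in each turn. If my targets suffice, the line stays. If everything is dim, I troubleshoot the construct and detection. If only inner cells are bright, I will try Gfi1-Cre with a construct containing the CAG promoter, a loxP-flanked stop, actin-GFP and a polyadenylation signal. That candidate needs the same scoring, plus checks of onset, other cells and hearing.

Suppose my labmate asks, "Why are those cells dark, and would the reason change your plan?" Probably they start Myo7a transcription at another site that this promoter does not represent. They could instead process the same transcript differently, with the transgene lacking something such as an enhancer. Both leave me short of labelled cells, so I will count first and assign litters accordingly.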